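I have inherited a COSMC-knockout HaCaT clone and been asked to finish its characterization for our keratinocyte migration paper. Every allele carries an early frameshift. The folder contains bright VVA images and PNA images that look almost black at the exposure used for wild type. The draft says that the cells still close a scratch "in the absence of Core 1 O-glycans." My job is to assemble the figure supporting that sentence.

The word "absence" needs more than I have. The synthase gene, C1GALT1, is intact, and the supposed pseudogene COSMC2 seems able to stand in weakly for the missing chaperone. Those black panels could conceal real Core 1.

Above all, I need a HaCaT C1GALT1 knockout to show what PNA binds when Core 1 is gone. I will treat all three lines with neuraminidase, restain them and run flow cytometry, with no-lectin and competing-sugar tubes alongside. Then I will subtract the synthase knockout's signal from both the clone and wild type, and divide the first difference by the second. That ratio describes lectin binding, so I cannot call it the proportion of glycans extended.

A handful of fully bright cells would suggest contamination. If the whole peak sits above background, I will delete COSMC2 using gene-specific guides and primers and see whether it drops. Support for this backup comes only from staining in a few lines, and HaCaT may differ.

Meanwhile, I am changing the draft to "with strongly reduced Core 1." The original claim requires repeating the scratch assay in the verified synthase knockout.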